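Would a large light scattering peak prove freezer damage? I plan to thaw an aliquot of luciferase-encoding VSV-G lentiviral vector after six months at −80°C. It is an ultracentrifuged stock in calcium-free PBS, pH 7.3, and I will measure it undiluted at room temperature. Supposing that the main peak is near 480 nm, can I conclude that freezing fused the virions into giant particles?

Best answer: No. You would be inferring the nature of an object from a measurement that cannot see inside it. When separate units are joined and the boundaries are invisible, they get described as one large thing. DNA sequencing has this problem when two unrelated fragments share a clone: the software hides the junctions, and they are reported as one stretch of genome.

For you, the fragments are intact virions and the clone is a cluster diffusing as one body. You would overestimate virion size and might throw out a stock that still works.

This vector needs no fusion to give a 400–500 nm peak. With serum proteins depleted, it self-aggregates in neutral, calcium-free buffer, apparently through its envelope glycans.

Test whether the peak is reversible. Prepare undiluted and tenfold-diluted aliquots, titrate serum up to 10%, and keep the pH below 7.4. Read them against serum-only blanks with fixed attenuation. Clusters should come apart as the serum-to-virus ratio rises, whereas fused particles should stay large. Serum's scattering can also make the peak look smaller, so confirm that the vector's p24 capsid protein now passes a 0.2 µm filter.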